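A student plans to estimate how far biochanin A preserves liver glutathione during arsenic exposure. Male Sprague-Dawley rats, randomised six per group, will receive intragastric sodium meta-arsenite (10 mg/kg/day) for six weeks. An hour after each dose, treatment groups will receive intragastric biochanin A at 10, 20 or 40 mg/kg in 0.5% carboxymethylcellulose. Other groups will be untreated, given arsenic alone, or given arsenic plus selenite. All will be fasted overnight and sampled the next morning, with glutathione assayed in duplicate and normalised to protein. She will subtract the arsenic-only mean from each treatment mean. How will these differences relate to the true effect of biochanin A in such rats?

Each difference captures everything that separates a treatment group from the arsenic-only group, which here means biochanin A, its carboxymethylcellulose vehicle and a second daily gavage. Since no group receives arsenic plus vehicle, the question is whether the last two contribute appreciably.

Carboxymethylcellulose could conceivably affect the liver through the gut over six weeks. However, at a typical 5 mL/kg, a 0.5% suspension delivers roughly 25 mg/kg/day of an essentially unabsorbed polymer, far below the exposures usually associated with intestinal disturbance. It is also unlikely to trap much arsenite, which is largely uncharged in the gut and has had an hour to be absorbed. To distort the result, the vehicle would have to shift glutathione by a sizeable fraction of the arsenic-induced loss, which is implausible at this dose. The extra gavage adds little stress for animals already dosed daily.

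Overnight fasting does lower liver glutathione, perhaps by roughly a quarter to a half. All groups share that fast, however, so it sets the conditions under which the effect is measured without favouring any group. Absolute differences might be somewhat different in fed animals.

The differences should therefore be approximately unbiased estimates of the true effect of each biochanin A dose under this regimen, falling on either side of it through ordinary sampling variation. Dividing each by the gap between the untreated and arsenic-only means will give the fraction of the glutathione loss prevented, provided that gap is clear.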